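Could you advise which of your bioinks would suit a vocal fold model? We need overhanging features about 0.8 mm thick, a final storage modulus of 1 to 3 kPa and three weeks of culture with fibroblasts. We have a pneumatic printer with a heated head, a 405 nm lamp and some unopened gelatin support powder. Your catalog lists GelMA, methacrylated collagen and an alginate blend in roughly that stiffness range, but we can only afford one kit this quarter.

I'd choose the GelMA kit, but set your recipe using printed samples. GelMA printed in a gelatin microparticle bath can be over ten times softer than cast, even at 100% infill, probably because trapped particles melt out and leave pores. Reaching 1 to 3 kPa may take an ink that casts at tens of kPa.

GelMA suits your heated head and lamp, and lets fibroblasts attach and remodel. Your gelatin powder should provide the support for the 0.8 mm overhangs. Before ordering, ask whether the catalog modulus is cast or printed and whether the kit can go that stiff. Confirm that it includes LAP, since Irgacure 2959 works poorly at 405 nm.

These are reasonable starting conditions:

1. Print and cast test discs at 10, 12.5 and 15% GelMA with 0.25% LAP, as your kit's concentration allows. Cure for 30 to 60 seconds at about 10 to 20 mW/cm².
2. Measure storage modulus at 37 °C after a day in medium, because room temperature readings include physical gelation. The softening may differ with your ink and bath, so choose the lowest concentration whose prints meet your target across three batches. Check whether that target is a shear or compressive value, as they differ roughly threefold.
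3. Hydrate and compact the support according to its instructions, and keep it near 20 °C while printing.
4. Mix in 1 to 5 million cells per mL at 37 °C, then let the ink settle at about 24 to 26 °C. Use a 25 gauge needle at 5 to 10 mm/s, raising pressure until the strand is continuous.
5. Cure in the bath before melting it at 37 °C, then wash with warm medium. The slurry scatters light, so printed parts may need longer than cast discs.

The main risk over three weeks is further softening or contraction. Run a small cellular pilot, checking dimensions, viability and modulus weekly. If it loses shape, increase GelMA concentration or curing slightly, or lower the cell density. Keep solid regions within about 1 to 2 mm thick, or add channels, so the center stays nourished.

Methacrylated collagen is the better purchase if fibrillar matrix remodeling is your main readout, though it needs cold handling and tends to contract more. The alginate blend makes sense if shape retention matters most, but it can soften as calcium leaches out, and cell attachment depends on what it is blended with.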